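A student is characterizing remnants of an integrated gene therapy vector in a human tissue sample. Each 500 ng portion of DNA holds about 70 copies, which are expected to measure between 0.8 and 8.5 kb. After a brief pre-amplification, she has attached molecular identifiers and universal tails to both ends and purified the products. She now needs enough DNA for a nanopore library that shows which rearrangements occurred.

**Question 1. Assuming gains of 1.9 and 1.5 per cycle, she predicts a 10,000-fold excess of short products after 40 cycles. Does this justify fractionating?**

It does not. Any error in her assumed ratio is compounded forty times, and the calculation ignores purification and restarting. With short, purified rounds, long products generally persist, whereas fractionation risks losing scarce molecules.

**Question 2. What should she do at the bench?**

She should amplify the whole tagged sample with LongAmp Taq and universal primers for ten cycles, allowing ten minutes at 65°C for extension. She then cleans with 1.0× beads, elutes in 30 µl, and adds 10 µl to fresh mix. Four such rounds should supply a library. Replenished reagents and artifact removal are the likely, but unconfirmed, explanation.

**Question 3. How will she know whether it worked?**

She should find several bands extending to 8.5 kb, and her deduplicated sequence lengths should resemble those from a small limiting-dilution set. Missing long products would justify fractionation. Their presence shows that the size range survived, although proportions may still be biased.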